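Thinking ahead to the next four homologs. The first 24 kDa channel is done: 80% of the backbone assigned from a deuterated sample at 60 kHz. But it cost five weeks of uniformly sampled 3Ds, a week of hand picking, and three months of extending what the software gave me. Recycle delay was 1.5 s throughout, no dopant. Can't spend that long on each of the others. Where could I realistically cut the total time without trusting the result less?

Go after the three months first, by collecting data that leave the software less ambiguity. Near this size, overlapping amides can stall automation on the six core 3Ds even with sharp lines. I'd keep them and plan one extra pair from the start: non-uniformly sampled 4D hCOCANH and hcoCACONH if sensitivity allows, or the amide-to-amide 3Ds hNcacoNH and hNcocaNH. Run automated assignment as data arrive, using your finished channel's shifts as loose priors in conserved regions. Once coverage levels off, finish by hand, since further spectra may add little.

Pay for that pair with doping. Around 10 to 30 mM Cu-EDTA is a reasonable start and may bring the recycle delay to 0.5 s or so. Test a small portion, compare hNH linewidths and positions, measure proton T1, and use about 1.3 times T1 within the probe's duty cycle. Sampling 25 to 40% also shortens the strong 3Ds, but won't rescue weak CB experiments.

Picking can drop to a day or two if you pick automatically against an hCANH root list and only review the results. Your existing data are a free benchmark, so subsample, repick and reassign them to see which shortcuts reproduce your answer.

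Keep the same acceptance standard, with two independent links per connection and agreement across runs, including some without the homolog priors. Check every automated stretch against the spectra. Screen all four by hNH and start with the best resolved. Six to eight weeks each is a plausible target.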